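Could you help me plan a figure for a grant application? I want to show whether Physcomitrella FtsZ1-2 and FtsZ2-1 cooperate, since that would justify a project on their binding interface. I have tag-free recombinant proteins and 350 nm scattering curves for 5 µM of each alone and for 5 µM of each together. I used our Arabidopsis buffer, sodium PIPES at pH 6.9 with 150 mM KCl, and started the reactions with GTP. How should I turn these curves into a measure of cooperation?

Your Arabidopsis buffer is the first thing to change. Both moss proteins aggregate at pH 6.9, and sodium inhibits them, so your mixture's signal could reflect clumping. More KCl would only encourage precipitation.

Purify fresh protein, staying in 25 mM glycine-KOH pH 9.5, 100 mM KCl, 1 mM MgCl₂ and 5% glycerol from lysis, and add 0.5 mM GDP for cleavage. Then repeat your curves in **37.5 mM glycine-KOH pH 10, 100 mM KCl, 5 mM MgCl₂ and 5% glycerol**, using 5 mM GTP at 25 °C. Support for this recipe is limited, so make sure your protein stays soluble after a spin and that negative staining shows filaments only with GTP.

Your mixture also contained twice as much protein. Compare 3.75 µM of each together against 7.5 µM of either alone. A reproducibly shorter lag than both single isoforms would support cooperation. Signal height is less informative, because FtsZ2-1 scatters more strongly. State the pH in your legend, as kinetics in the plant could be different.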